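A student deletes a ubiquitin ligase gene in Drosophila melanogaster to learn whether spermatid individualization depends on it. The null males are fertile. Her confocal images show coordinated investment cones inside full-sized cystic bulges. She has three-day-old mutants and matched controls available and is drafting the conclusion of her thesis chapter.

**Question 1. What can she conclude so far?**

She can say only that the males are fertile and cone movement appears normal. Offspring require just some working cysts, and moving cones need not enclose anything. Even failure in half the cysts can escape both tests, although too few cases are known to say how commonly.

**Question 2. What would settle the matter?**

She should examine testis cross-sections from several males of each genotype by transmission electron microscopy. Because young cysts naturally share cytoplasm, she selects central cysts with differentiated mitochondria and a dark major derivative, checking in controls how many unfinished ones slip through. She asks whether all 64 spermatids have their own membranes and, separately, whether excess cytoplasm is gone. Normality requires both scores, calculated per male, to match controls within a margin fixed beforehand.

**Question 3. What if only some mature cysts fail, but clearly more than in controls?**

The ligase then contributes without being absolutely required. Its effect may be indirect if mitochondrial differentiation or axonemal tubulin polyglycylation is also disturbed.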